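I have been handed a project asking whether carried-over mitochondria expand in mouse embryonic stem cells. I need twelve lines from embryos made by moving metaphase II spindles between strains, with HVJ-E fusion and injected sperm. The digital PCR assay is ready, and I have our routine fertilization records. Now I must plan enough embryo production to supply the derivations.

My cell lines depend on normal zygotes, so the timing of injection comes first. Moving spindles can activate eggs, and a recovery break would let some restart meiosis with no sperm inside. I will instead inject intact recipients, put them directly into 2.5 µM cytochalasin B for 5–10 minutes, swap spindles, fuse quickly, and wash well. That should keep fertilization close to plain injection. Since other groups' experience is mixed, I will first run both orders on age-matched eggs beside injection-only controls, as anyone adopting this should.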